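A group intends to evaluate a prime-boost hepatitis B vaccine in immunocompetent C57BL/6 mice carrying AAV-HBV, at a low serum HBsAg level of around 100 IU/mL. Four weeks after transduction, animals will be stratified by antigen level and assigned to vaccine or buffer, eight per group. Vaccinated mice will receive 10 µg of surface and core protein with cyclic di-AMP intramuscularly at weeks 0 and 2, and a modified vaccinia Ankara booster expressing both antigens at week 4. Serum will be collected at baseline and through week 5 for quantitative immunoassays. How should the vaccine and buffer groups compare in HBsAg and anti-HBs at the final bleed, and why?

The main obstacle in this model is tolerance: continuous liver expression normally leaves C57BL/6 mice antigen-positive without detectable anti-HBs. At around 100 IU/mL, though, that barrier is relatively modest. Two doses of particulate protein with a STING agonist should recruit helper T cells and B cells, and the MVA should boost them and expand CD8 cells.

If the experiment misled you despite sound controls, the likeliest step would be interpreting the serum assay. Anti-HBs clears circulating antigen and can mask it from assay antibodies, so HBsAg can vanish while hepatocytes keep producing it. The buffer group cannot reveal this. It is likely to contribute substantially here, but it limits a claim of liver clearance without changing the expected serum result. Conversely, antigen could soak up antibody and hide seroconversion, but this small antigen load should be overwhelmed after three immunisations.

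Spontaneous clearance in low-antigen controls could also narrow the gap. It would need to affect several of the eight mice within five weeks, which is unlikely once expression is established in this strain, and the serial bleeds would show it.

At week 5, I expect vaccinated mice to have high anti-HBs and sharply reduced HBsAg, near or below detection in most animals. Buffer mice should remain around their baseline HBsAg, with no detectable anti-HBs. The difference will mainly reflect antibody induced by the protein doses, since one week after MVA is early for the full T-cell effect. Showing loss of HBV-expressing hepatocytes would require HBeAg and liver measurements, preferably later.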